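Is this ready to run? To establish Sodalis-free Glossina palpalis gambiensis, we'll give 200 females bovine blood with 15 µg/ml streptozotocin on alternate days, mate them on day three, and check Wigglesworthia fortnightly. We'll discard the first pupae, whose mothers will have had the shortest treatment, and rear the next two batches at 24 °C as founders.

The plan stakes everything on late births from treated mothers, while monitoring only their symbiont. An antibiotic may hurt the animal's own tissues and leave that symbiont flourishing. Your fortnightly checks could thus look perfect while you throw away the only pupae you will get.

That is the danger in G. morsitans morsitans fed horse blood: at 2.5–20 µg/ml, ovaries atrophy and no second larva follows, although Wigglesworthia is undiminished. Direct toxicity is the probable explanation. Those flies remain fecund and bear Sodalis-free young on a continuous 0.5 µg/ml.

Your species and blood may respond differently, so hold back the 200 and first test a narrow range around 0.5 µg/ml, fed from emergence. Compare output per surviving female with untreated flies through cycle two at least. Retain and screen every batch, including the first, then scale up the lowest dose that clears offspring while births continue.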